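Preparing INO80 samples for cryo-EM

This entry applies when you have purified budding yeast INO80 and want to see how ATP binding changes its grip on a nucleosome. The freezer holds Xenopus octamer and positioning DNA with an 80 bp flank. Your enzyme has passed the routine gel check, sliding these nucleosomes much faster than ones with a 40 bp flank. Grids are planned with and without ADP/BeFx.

The enzyme comes from yeast, but the octamer comes from a frog.

1. Assemble new nucleosomes with yeast H2A, H2B and H3. Frog histones slow INO80 some forty- to fiftyfold and can conceal its conformational response to nucleotide.
2. Keep Xenopus H4, because yeast H4 is difficult to make and this substitution alters rates twofold at most.
3. Do not treat the gel check as approval of the substrate, since INO80 prefers long flanks with either histone source.
4. Freeze both conditions on the new nucleosomes, where the response is visible.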